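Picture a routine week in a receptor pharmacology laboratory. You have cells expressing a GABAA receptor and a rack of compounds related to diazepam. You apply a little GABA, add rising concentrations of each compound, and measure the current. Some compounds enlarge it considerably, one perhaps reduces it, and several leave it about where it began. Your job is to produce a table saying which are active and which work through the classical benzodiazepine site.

Give the compounds that seemed to do nothing your closest attention. An electrode records the sum of a drug's actions. A level curve could mean no binding, silent binding, or potentiation at the classical site offset by inhibition elsewhere. Suspect the last especially when the pendant phenyl ring has a 4′ halogen. If you save your antagonist for the obvious hits, you will miss it.

So take every flat or inhibitory compound through a full curve, about 1–3000 nM, with and without 3 µM flumazenil. Clear potentiators need flumazenil only near their EC50 and EC80, with full curves if activity survives. Keep GABA near EC10, pre-apply the compound and flumazenil, and verify that flumazenil abolishes diazepam potentiation. Change cells when washout is poor.

Now form two ratios at each concentration. A is the current in GABA plus compound, divided by the current in GABA. B is the current in GABA, flumazenil and compound, divided by the current in GABA plus flumazenil. Correct both against time-matched controls, because rundown looks like inhibition. Collect at least four independent experiments, and believe a fall when it depends on concentration and its plateau's confidence interval excludes 1.

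The pattern to watch for is a flat A with B sinking below 1. Report that as no net modulation alone, with inhibition unmasked by flumazenil, consistent with opposing actions. If A rises while B stays at 1, potentiation needs the classical site. If both rise, add more flumazenil to distinguish competition from another site. If both fall alike, inhibition is independent of the classical site. If neither moves, report no detectable modulation under these conditions, and then test for silent binding by diazepam competition.

Cancellation is an inference from limited evidence, and the inhibitory site is unidentified. You can check it in receptors lacking a functional benzodiazepine site, where inhibition should appear without flumazenil.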